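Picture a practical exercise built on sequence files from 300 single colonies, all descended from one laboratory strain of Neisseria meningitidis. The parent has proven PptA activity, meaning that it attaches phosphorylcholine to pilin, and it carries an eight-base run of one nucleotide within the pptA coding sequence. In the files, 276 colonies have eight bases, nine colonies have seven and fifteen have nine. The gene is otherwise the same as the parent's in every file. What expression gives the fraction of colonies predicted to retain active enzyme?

The usual approach is to count intact reading frames, and its flaw is that an intact frame does not guarantee activity. In meningococcal PptA, an eleven-base run is in frame but gives no detectable phosphorylcholine on pilin. We can derive when that flaw affects the answer.

Begin with how the variants arise. During replication, the strands can slip within a run of identical bases, lengthening or shortening it. Write the resulting length as L. Since codons have three bases and the parental length is eight, the frame survives exactly when L − 8 is divisible by three.

Next, divide the in-frame colonies into three groups. Let A count those with an allele proven active, D those with an in-frame allele known to be inactive, and U those with an in-frame allele of untested activity. For N colonies in all, counting frames gives

F = (A + D + U)/N.

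The predicted active fraction must exclude D and can include any part of U. It therefore lies between A/N and (A + U)/N. Subtracting shows that F is too large by at least D/N and at most (D + U)/N. When D and U are both zero, the error disappears.

Now assign the colonies in the files. For seven and nine, L − 8 is minus one and plus one, so those 24 colonies are frameshifted and OFF. The remaining 276 carry exactly the parent's allele, whose activity is proven, so A is 276. No colony has eleven bases, which makes D zero. No colony has any other in-frame length, which makes U zero.

Both bounds thus equal F, and the ordinary count is the right one for these data. Divide the intact frames by the total and report 276/300, or 92%, as predicted to retain active PptA.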